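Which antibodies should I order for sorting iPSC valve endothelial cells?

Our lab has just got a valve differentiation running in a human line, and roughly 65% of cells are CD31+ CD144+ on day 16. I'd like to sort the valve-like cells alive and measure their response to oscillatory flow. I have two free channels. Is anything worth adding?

Most people would add NPR3, the classic endocardial marker, but it labels chamber endocardium and would discard your valve cells. Your current pair also admits vascular endothelium, so spend those channels on LEPR and CLDN5. Within live CD144+ singlets, keep LEPR+ CLDN5− cells and exclude the vascular CLDN5+ ones. Buy antibodies against extracellular epitopes, and make sure the CLDN5 one stains unfixed vascular cells. You'll enrich valve and chamber endocardium together. The sort isn't widely tested, so first check by qPCR that ART4 rises and A2M falls relative to the excluded cells.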